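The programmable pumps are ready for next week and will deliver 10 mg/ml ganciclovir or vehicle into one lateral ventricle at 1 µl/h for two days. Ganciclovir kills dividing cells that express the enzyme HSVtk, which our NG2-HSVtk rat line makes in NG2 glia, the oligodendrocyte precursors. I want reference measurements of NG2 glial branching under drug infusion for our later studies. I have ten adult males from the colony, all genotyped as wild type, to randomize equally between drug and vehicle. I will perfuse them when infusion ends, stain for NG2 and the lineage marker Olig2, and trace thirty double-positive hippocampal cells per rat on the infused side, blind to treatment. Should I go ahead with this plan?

Because your rats are wild type, they lack HSVtk, so ganciclovir should not ablate their NG2 glia. That would defeat a depletion experiment, but you want reference measurements under infusion. For that purpose these are the right animals, since they show what the drug does to branching without the transgene. Host kinases phosphorylate ganciclovir weakly, and any resulting effect is something your vehicle comparison is there to measure.

The two solutions could differ in more than the drug itself. Ganciclovir at 10 mg/ml is about 40 mM and is usually dissolved as the alkaline sodium salt. At 1 µl/h, that delivers roughly 40 nanomoles of base per hour. A rat makes well over 100 µl of cerebrospinal fluid hourly, containing about 25 mM bicarbonate, and its carbon dioxide is continually replenished from blood. With around a hundredfold dilution into that buffer, a meaningful pH or osmotic shift in the hippocampus is unlikely.

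Surgery also deserves thought, because NG2 glia change shape near a wound, and you are sampling the infused side. However, both groups receive the same cannula and the same 48 µl, and your later infused animals will have a cannula too, so that response belongs in the reference. Injury can bring in NG2-positive macrophages, and pericytes also carry NG2, but neither expresses Olig2, so your double stain keeps them out of the tracings.

As for numbers, thirty cells give a stable average for each rat, leaving five independent values per group. That could miss a subtle drug effect and would not prove equivalence, but it is reasonable for estimating typical branching and its spread between animals. Randomization and blind tracing protect against biased allocation and measurement.

Yes, go ahead with the plan as it stands. I am fairly confident that none of these concerns would distort the reference you are after, and I see no reason to hold up the pumps next week.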